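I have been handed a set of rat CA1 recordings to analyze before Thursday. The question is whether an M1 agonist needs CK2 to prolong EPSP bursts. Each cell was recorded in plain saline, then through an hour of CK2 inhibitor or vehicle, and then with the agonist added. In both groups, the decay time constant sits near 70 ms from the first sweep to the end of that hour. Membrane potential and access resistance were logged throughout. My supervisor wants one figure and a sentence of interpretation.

Before comparing responses, I need to know that both groups had equal room to respond. CK2 inhibitors such as TBB can slow EPSP decay unaided, even with SK channels blocked. An agonist may then add little to the stretched EPSP while still inhibiting SK current, and normalization makes that look like a block. In that case I would need direct recordings of apamin-sensitive current.

Labs differ on this effect, so it has to be checked in each preparation. These recordings already contain the check. They begin before any drug, and decay stays near 70 ms through the whole exposure, just as it does in vehicle. There is no shifted baseline for normalization to hide, so I will do the ordinary analysis.

1. I will apply our usual limits for drift in membrane potential and access resistance, identically in both groups.
2. For each cell, I will average the last five minutes before agonist and a fixed five-minute window after the response settles, leaving out sweeps with spikes.
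3. I will fit the decay after the final EPSP with an exponential, using the same fitting rules throughout.
4. I will calculate percent slowing as 100 × (τ_agonist − τ_before)/τ_before.
5. I will estimate the difference between inhibitor and vehicle with a confidence interval, allowing for cells that came from the same rat.
6. I will plot each cell's raw time constants beside the percentages.

If slowing is clearly smaller in the inhibitor, my sentence will say that the data support a role for CK2 in prolonging the EPSP. If it is similar, I will say that we found no evidence of a requirement, and use the interval to show how large a partial contribution remains possible. The existing recordings are enough to make Thursday's figure.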